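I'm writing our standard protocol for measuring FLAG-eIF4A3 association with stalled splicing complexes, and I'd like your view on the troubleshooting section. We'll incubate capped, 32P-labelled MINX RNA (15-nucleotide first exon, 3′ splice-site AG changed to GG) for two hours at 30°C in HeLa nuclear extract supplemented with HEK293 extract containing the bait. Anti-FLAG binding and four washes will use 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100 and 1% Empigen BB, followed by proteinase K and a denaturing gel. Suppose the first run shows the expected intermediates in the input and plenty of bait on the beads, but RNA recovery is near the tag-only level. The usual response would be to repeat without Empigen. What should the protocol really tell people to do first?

Intermediates in the input would show that the substrate entered spliceosomes and completed the first step. The GG mutation should hold it there, so escape into mature mRNA is an unlikely loss. Abundant bait on the beads argues against failed capture, although much of it may be free protein. Degradation during binding is possible, but nothing points to it, and although the free 15-nucleotide exon could precipitate poorly or run off the gel, that would not explain missing lariat intermediate.

The more consequential question is how the RNA is attached to the bait. eIF4A3 normally clamps about 20 to 24 nucleotides upstream of the exon junction, where MAGOH and Y14 lock it into a very stable complex. A 15-nucleotide exon lacks that site. This might suggest that changing the detergent is futile and the exon must be lengthened first. However, recruitment does not require clamping, because eIF4A3 also binds the spliceosomal protein CWC22. A longer exon could restore signal by allowing deposition, but it would change what the assay measures.

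On this substrate, then, recovery should depend on protein contacts surviving binding and four washes. Empigen at 1% is harsh enough to disrupt many such contacts while sparing antibody binding. The bait could stay on the beads while spliceosomes and their RNA leave in the supernatant, which fits the supposed result. The salt and Triton are milder and are less likely culprits.

The usual response is therefore right, with fairly high confidence as a first move, although restored signal is not guaranteed. The protocol should say to repeat with Empigen omitted from both binding and washes, keeping everything else unchanged. Process the tag-only control in the same buffer, since background may rise, and score recovery of the lariat intermediate against it.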